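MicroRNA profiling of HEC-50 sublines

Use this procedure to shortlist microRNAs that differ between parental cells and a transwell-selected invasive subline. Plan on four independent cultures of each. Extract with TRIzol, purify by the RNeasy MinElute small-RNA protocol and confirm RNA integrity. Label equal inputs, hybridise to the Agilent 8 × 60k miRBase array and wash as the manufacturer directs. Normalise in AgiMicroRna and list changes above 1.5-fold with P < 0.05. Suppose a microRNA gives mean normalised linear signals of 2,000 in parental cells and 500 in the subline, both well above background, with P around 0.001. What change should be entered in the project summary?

The signals give a ratio of 500 to 2,000, or 0.25, so the question is whether signal stays proportional to abundance over this range.

Saturation would compress the ratio. A typical 100 ng input contains very roughly a femtomole of total microRNA, with a moderately expressed species contributing a few attomoles. Its replicate features carry roughly hundreds of attomoles of probe, and the labelling reagent is in large excess. Signals of a few thousand are also far below the scanner's ceiling, which is at least tens of thousands. Hybridisation need not reach completion, because the same sequence is captured at the same fractional rate in both samples.

At the other end, residual background could compress the ratio. An offset of 50 units would make the corrected change 1,950 over 450, or about 4.3-fold. With both signals well above background, this makes little difference.

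Sequence-dependent recovery and labelling largely cancel when one microRNA is compared across similarly prepared samples. TRIzol can lose low-GC microRNAs when very few cells are extracted, but ordinary cultures yielding micrograms of RNA are unlikely to produce a consistent fourfold artefact.

The summary should record approximately fourfold lower expression in the invasive subline than in parental cells, as measured by array (ratio 0.25, log2 change −2, a 75% reduction, unadjusted P about 0.001, four cultures each). The microRNA comfortably meets the shortlist criteria.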